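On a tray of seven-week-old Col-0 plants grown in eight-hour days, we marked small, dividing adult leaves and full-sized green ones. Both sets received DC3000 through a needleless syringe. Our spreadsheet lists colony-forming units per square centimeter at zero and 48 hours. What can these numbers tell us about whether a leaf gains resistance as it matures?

Start with equal inocula. The final gap, D = mean log₁₀ count in young leaves minus that in mature leaves, then measures differential multiplication.

Suppose maturity contributes protection P, of which the pathogen cancels C. Then D = P − C, so zero can mean either no protection or complete cancellation. DC3000 can cause such cancellation, likely through coronatine's suppression of salicylic acid signaling.

To separate these possibilities, infiltrate an existing coronatine-deficient strain in parallel. Positive mutant D with near-zero wild-type D reveals hidden protection. Laboratories disagree on this pattern, so test whether your two D values differ.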